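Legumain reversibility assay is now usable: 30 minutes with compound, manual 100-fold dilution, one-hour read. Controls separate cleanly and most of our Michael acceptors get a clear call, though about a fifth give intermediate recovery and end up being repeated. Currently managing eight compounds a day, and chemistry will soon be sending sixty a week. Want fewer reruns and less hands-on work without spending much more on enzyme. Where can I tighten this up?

Batch the dilutions into one plate, and give intermediates a longer preincubation instead of an identical rerun, since reproducible partial recovery often reflects slow dissociation or incomplete reaction.

1. Preincubate 5 to 10 µL in a sealed PCR plate, then transfer 2 µL into 198 µL of substrate with a multichannel. Twenty compounds in duplicate, plus controls, makes three runs a week.
2. Include a matched well for each compound at its final diluted concentration, without preincubation. This exposes inhibition from carryover.
3. Preincubate at about ten times the 30-minute IC50, keeping compound in excess over enzyme, so that compounds start similarly inhibited.
4. Read kinetically and use a template to compare early and late slopes with vehicle. A rising rate suggests slow dissociation, while a steady partial rate suggests incomplete inactivation or carryover.
5. Repeat only for failed controls or disagreeing duplicates. Mild Michael acceptors may inhibit within 30 minutes yet need hours to become irreversible, so put intermediates and important apparently reversible compounds into one weekly run comparing 30-minute and roughly 12-hour preincubations. Use equally aged controls, and shorten the wait if your legumain doesn't survive it. Recovery falling towards zero suggests slow inactivation. Report every recovery with its preincubation time.

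Most of your enzyme is probably left in the preincubation well, so shrink that volume first. Before switching over, run eight previously classified compounds, including two intermediates, to check that the calls hold.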